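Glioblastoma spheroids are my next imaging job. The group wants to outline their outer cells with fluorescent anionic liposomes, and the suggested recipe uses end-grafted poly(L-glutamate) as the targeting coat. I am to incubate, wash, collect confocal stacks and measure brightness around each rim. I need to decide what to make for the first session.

I shouldn't assume this coat adds signal. In an ovarian cancer line, dense poly(L-glutamate) grafting lowers association about tenfold from bare, whereas layering over poly(L-arginine) raises it about tenfold. Layering also helps in glioblastoma lines, varying with SLC1A5 transporter expression, but I cannot put a number on any grafting loss here. Some grafts even improve uptake, like hyaluronan in CD44-rich liver cancer cells. I'll compare bare, grafted and layered particles on our spheroids at one lipid dose, washing and correcting for background and brightness, with layered as my first choice.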